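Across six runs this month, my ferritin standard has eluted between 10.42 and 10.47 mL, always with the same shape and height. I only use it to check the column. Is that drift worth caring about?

No, that's not worth caring about. A spread of 0.05 mL is about 0.5% of the elution volume, which is ordinary run-to-run variation from injection, pump delivery, temperature and peak picking. The unchanged shape and height are good evidence that the column is behaving, so carry on using it.

Keep logging the elution volume, along with the pressure at a fixed flow rate, buffer and temperature. I'd only look closer if you saw one of these:

1. The peak moves by more than about 0.1 to 0.2 mL, or keeps creeping in one direction beyond its present range. Check the buffer, loop, tubing and pump delivery first, since these can shift a peak on a healthy column.
2. The peak broadens, tails or splits. Repeat with fresh standard, and look for a gap above the bed.
3. The pressure climbs steadily. Change the filter and clean the column as the manufacturer recommends.

Save one of this month's traces as your reference, because an overlay makes any real change easy to spot.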